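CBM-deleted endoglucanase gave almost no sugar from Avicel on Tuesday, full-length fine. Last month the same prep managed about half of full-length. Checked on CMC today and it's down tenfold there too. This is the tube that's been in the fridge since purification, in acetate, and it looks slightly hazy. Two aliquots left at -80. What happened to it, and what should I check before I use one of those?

Most likely the enzyme has died in the fridge. Losing the CBM should barely affect activity on CMC, so a tenfold drop there points to the catalytic domain. The haze suggests aggregation, especially if the buffer is near the core's pI, or microbial growth with proteolysis, which acetate readily supports.

Spin the old tube for ten minutes at top speed, check the supernatant's pH and A280, and run supernatant and pellet on a gel. An intact band mostly in the pellet means aggregation, while fragments or a missing band mean proteolysis. A little pellet under the microscope will reveal any cells. Don't try to rescue this stock.

Before thawing anything, make fresh, sterile-filtered buffer. If the protein precipitated, choose a pH about a unit from its pI, within its stable range, and add 100 to 150 mM NaCl.

Then thaw one aliquot quickly, put it on ice, spin it and remeasure the concentration. Assay it on CMC beside equimolar full-length. If the original specific activity is back, repeat the Avicel run that day and snap-freeze the rest in single-use portions. If it's also low, leave the last aliquot frozen and plan a new prep.

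Discard Tuesday's result, and confirm last month's figure too, since the decline may already have started.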